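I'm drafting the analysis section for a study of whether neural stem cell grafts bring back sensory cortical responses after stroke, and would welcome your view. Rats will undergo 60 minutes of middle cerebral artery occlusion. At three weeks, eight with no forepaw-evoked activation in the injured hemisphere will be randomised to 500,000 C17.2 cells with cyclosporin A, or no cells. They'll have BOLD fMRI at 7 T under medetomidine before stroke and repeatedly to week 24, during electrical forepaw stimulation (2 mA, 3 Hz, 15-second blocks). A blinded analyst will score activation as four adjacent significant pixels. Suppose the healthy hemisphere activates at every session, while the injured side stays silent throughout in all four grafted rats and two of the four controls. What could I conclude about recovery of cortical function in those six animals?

BOLD depends on a vascular response, so damaged vessels could conceal working neurons. To overturn the reading, however, recovered cortex would have to remain vascularly unresponsive at every session for months. Uncoupling is most prominent early after ischaemia, and perfusion returns after this transient occlusion. Persistent silence is more plausibly due to lost cortex or interrupted thalamocortical input. Activation in two controls also suggests that the method can detect recovery in an injured hemisphere.

Failed stimulation or unsuitable sedation could also produce silence, but consistent activation of the healthy side makes a general technical failure unlikely. The four-pixel threshold could still miss a very small or weak response.

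The reasonable conclusion is that these six rats did not recover a detectable forepaw-evoked cortical response through week 24, most likely because the pathway remained functionally impaired. Terminal evoked-potential recordings would strengthen that interpretation but are not required to report it. The finding does not exclude behavioural compensation or recovery of other functions. There is no evidence of graft benefit, but zero of four against two of four does not establish harm, particularly as cyclosporin accompanied only the grafts.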